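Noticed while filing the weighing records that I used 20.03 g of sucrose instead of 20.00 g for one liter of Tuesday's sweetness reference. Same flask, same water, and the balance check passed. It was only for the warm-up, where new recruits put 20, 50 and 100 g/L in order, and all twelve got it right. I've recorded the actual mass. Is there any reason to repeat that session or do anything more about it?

No, there's no reason to repeat the session, and recording the actual mass was all you needed to do.

The extra 0.03 g made the solution 0.15 percent stronger than intended. People generally need a change on the order of 10 percent or more to notice a difference in sweetness, and your next sample was two and a half times as concentrated, so it couldn't have affected the ranking. All twelve results stand.

If your procedure doesn't give a weighing tolerance, consider adding one at its next revision, such as 20.0 ± 0.1 g, so nobody has to wonder next time. You can file the record as it is.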